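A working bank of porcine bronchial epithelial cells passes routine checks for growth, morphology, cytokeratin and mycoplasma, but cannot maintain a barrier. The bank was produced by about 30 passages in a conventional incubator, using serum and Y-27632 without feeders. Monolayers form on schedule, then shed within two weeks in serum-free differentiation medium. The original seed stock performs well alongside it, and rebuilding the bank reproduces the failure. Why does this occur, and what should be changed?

The likeliest cause is prolonged expansion at atmospheric oxygen. After about 30 passages in this system, porcine cells retain normal growth, morphology and markers but usually detach during differentiation, whereas cells expanded at 2% oxygen can hold a barrier. The mechanism is unknown, although low-oxygen cells may better tolerate serum withdrawal. Routine checks do not test this, and the sound seed stock and repeated failure implicate the process.

1. Rebuild from seed stock at 2% oxygen and 5% CO2 throughout, on collagen I with serum and 10 µM Y-27632. Bank periodically and record population doublings.

2. Differentiate at ambient oxygen and keep Y-27632 present, since late-passage monolayers tend to develop gaps without it. Expect fewer cilia and less mucus than from seed stock.

3. Treat 2% as a starting point, since the optimum and the passage at which failure begins are unknown. Compare both expansion oxygen levels, differentiating every five passages with and without inhibitor to set a limit.

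4. Without oxygen control, bank within three to five passages. Alternatively, pilot Y-27632 with irradiated 3T3-J2 feeders, or serum-free airway medium on collagen with 5 to 10 µM Y-27632 and 1 µM each of A83-01 and DMH-1, removing the latter two for differentiation.

5. Release banks on function, requiring sustained TEER, cilia and mucous cells after three to four weeks at air-liquid interface, alongside seed controls.

Replace the existing bank, since neither low oxygen nor Y-27632 during differentiation is likely to rescue it. If seed stock is scarce, isolate fresh cells directly into 2% oxygen.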